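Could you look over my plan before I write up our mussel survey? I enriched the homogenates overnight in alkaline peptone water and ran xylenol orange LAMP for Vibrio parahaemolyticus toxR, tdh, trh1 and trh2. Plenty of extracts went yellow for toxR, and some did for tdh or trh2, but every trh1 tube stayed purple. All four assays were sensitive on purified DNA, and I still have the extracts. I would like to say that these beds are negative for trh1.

First retest your toxR-positive extracts by qPCR or buffered LAMP for every target that stayed purple. Yellow requires a pH below about 6.7, and one primer set can amplify too weakly in mussel extract to get there, however well it handles purified DNA.

Then validate each target separately. Spike target-free mussel in replicate with tenfold steps from 1 to 10,000 CFU per portion, enrich, extract, and compare colour, gel and qPCR. A ladder from a purple tube reveals missed product. Keep confirming negatives wherever colour is less sensitive. Meanwhile, write "not detected by colour, unconfirmed".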